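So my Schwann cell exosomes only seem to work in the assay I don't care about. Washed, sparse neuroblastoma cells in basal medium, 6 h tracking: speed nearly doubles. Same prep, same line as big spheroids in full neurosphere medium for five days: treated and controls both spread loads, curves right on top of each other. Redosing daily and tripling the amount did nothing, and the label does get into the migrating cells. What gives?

Most likely your spheroid controls are already spreading flat out. Good uptake and no response to extra dosing argue against a delivery problem. In order, I'd suspect:

1. EGF and FGF are saturating the same pathways, possibly alongside the spheroids' own exosomes, which washed, sparse cells largely lack. Wash the spheroids and use basal medium or a tenth of the growth factors.
2. Five days of growth swamps an early migration boost. Use small, matched spheroids and image at 0, 6, 12 and 24 hours, tracking edge cells.
3. Sphere culture or cell contacts change responsiveness. Test this by tracking dissociated spheroid cells in basal medium.

The quickest check is your 6 h assay in basal versus full medium, with and without exosomes. If full medium lifts controls to treated speed, it's masking the effect.

In your next spheroid run, include GW4869 and matched vehicle, each with and without exosomes. Try 10 to 20 µM throughout, confirming that release falls and viability holds. If spreading drops and your exosomes partly restore it, they can support migration when the cells' own supply is low. If nothing unmasks a response, the effect may be limited to dispersed cells.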